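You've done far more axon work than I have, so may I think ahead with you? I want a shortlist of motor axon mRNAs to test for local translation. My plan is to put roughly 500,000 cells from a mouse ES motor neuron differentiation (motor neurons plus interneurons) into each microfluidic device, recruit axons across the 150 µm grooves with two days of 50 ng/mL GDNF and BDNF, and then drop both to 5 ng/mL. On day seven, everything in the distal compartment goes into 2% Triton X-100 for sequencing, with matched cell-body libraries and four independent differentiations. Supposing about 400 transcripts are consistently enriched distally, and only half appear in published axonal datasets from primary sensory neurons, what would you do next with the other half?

The interneurons catch my eye first, since any of their axons that cross will end up in your lysate. To spoil the shortlist, though, they would have to supply much of the distal RNA and enrich different transcripts. Motor neurons grow long axons readily, and your GDNF gradient favours them, so I'd expect motor axons to dominate. The odd interneuron transcript will drop out when you image candidates anyway, so I'd go ahead.

I'd first check whether those 200 are really absent from the sensory data or just missed a cutoff, using comparable annotations and thresholds. Then I'd rank them by axonal abundance, enrichment and consistency across your four differentiations, favouring proteins with plausible axonal roles and good antibodies.

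Take the best ten to twenty into single-molecule FISH in Hb9-reporter or ChAT-positive axons. For those that localise, run puromycin proximity ligation with a brief distal pulse, including anisomycin and no-puromycin controls. Repeating that in freshly severed axons will tell you which proteins are made on the spot.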